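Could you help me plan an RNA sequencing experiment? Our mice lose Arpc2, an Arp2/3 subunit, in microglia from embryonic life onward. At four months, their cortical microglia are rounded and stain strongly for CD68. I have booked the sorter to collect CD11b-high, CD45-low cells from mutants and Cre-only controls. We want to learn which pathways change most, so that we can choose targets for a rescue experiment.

A sorted expression profile comes only from cells inside the gate, and yours could omit the most altered microglia. After developmental Arp2/3 loss, reactive microglia can remain CD45-low while separating into CD11b-high and markedly CD11b-low populations.

Gate live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and inspect the whole CD11b range against a fluorescence-minus-one control. If the CD45-low band contains two populations, record their proportions per mouse and sequence each separately before ranking pathways. Evidence for this split is limited to one model, so run a pilot stain first.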